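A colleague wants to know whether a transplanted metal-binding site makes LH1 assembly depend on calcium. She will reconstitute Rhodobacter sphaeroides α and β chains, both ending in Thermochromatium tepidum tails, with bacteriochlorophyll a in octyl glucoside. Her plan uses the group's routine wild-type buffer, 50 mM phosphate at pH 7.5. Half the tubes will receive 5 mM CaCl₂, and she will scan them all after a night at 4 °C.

The buffer needs replacing. Phosphate precipitates calcium, and hers has an ionic strength of about 0.12 M. This chimera assembles weakly without calcium near 0.02 M, but that assembly can become undetectable at just half her ionic strength. Blank control spectra would then suggest a requirement, although calcium only stabilises the complex and improves formation about threefold. A buffer's suitability for wild type does not establish its suitability for her construct. She should run the comparison in 50 mM Tris, pH 8.5, with no NaCl, and judge that buffer by the chimera's own spectra.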